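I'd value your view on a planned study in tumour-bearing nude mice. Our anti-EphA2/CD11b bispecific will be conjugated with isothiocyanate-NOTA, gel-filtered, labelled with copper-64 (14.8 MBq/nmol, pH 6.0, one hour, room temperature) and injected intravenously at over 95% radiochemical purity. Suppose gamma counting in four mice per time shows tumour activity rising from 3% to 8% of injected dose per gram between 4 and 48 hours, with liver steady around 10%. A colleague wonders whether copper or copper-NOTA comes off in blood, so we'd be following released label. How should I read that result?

A gamma counter detects copper-64 in any chemical form, so the useful test is whether released label could produce this pattern.

Free copper is the more serious candidate, because it accumulates in liver and can enter tumours. However, NOTA holds copper well over this period, and the labelling conditions are suitable for forming the complex. Enough release to supply five extra percentage points in tumour would involve a substantial share of the dose and would be expected to raise liver activity too. A steady 10% argues against that and is ordinary for a labelled antibody, particularly one that can bind myeloid cells. Liver also excretes copper, so this supports stability without proving it. The initial impurity, below 5%, would distribute early and is too small to explain the rise.

Detached copper-NOTA is less plausible still. The thiourea linkage is generally stable over two days, and a small hydrophilic chelate would clear rapidly through the kidneys. Its release would lower tumour uptake, with no obvious route to progressive accumulation.

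By comparison, an antibody that circulates for many hours and slowly enters tumour should give just this time course.

With counts corrected for decay, the result is best read as antibody-delivered tumour accumulation from 3% to 8% of injected dose per gram, with released label a minor contributor at most. Size-exclusion analysis of late plasma could confirm that directly. Establishing how much uptake depends on EphA2 or CD11b binding, as opposed to passive retention, would require a blocking or nonbinding-antibody group.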